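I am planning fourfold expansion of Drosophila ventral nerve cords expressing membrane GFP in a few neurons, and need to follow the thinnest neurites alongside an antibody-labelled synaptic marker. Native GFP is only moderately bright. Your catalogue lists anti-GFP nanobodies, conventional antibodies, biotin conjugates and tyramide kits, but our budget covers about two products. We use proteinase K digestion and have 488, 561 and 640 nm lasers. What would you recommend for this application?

I would buy a conventional polyclonal anti-GFP and a bright, expansion-compatible secondary, such as chicken anti-GFP with Alexa Fluor 488 anti-chicken. Several secondaries bind each primary, giving you amplification to offset digestion losses and the roughly 64-fold volume dilution. Any surviving GFP adds to the same channel. This assumes you already have the synaptic antibody and its secondary.

For the first run:

1. Fix, permeabilise and block as usual, using about 0.5% Triton X-100.
2. Incubate with anti-GFP at around 1:500 alongside the synaptic primary for two to three days at 4 °C. Wash thoroughly, then give cross-adsorbed secondaries two days at 1:200 to 1:500.
3. Put the synaptic marker on 561 with Alexa Fluor 568 or CF568. If you need far red, use ATTO 647N or CF633, since Alexa Fluor 647 and Cy5 are largely destroyed during polymerisation.
4. Anchor after staining with 0.1 mg/mL Acryloyl-X overnight, then gel, digest and expand.
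5. Image with a long working distance water objective, with the cord facing the coverslip and the gel held on poly-L-lysine.

If either channel is dim, wash out the protease with PBS and repeat both antibody incubations before expanding. This takes at least four more days but no new products, and can brighten the signal because some epitopes or primary fragments may survive digestion. It may not work for every antibody, so compare with a once-stained cord and a no-primary control.

If the finest neurites are still too faint, the best alternative pair is a biotinylated anti-GFP and fluorescent streptavidin. Anchor the antibody, then add streptavidin after digestion so that the dye escapes both polymerisation and protease. Include a GFP-negative control because fly tissue contains endogenous biotin.

Nanobodies are better when penetration or label size is limiting, but they amplify little and can be poorly retained after proteinase K. Tyramide gives the most signal, but needs a peroxidase conjugate and can blur fine outlines or deposit unevenly, so I would keep it for very weak expression.

Before committing a batch, image one stained cord before and after expansion. Branches that already look broken need better fixation or labelling, while those lost afterwards call for better anchoring or the shortest digestion that still gives even expansion.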